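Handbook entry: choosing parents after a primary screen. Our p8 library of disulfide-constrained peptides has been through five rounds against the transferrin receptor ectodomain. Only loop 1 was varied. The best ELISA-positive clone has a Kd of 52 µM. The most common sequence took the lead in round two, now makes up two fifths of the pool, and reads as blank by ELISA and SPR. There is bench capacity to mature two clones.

Mature the most common clone alongside the 52 µM binder. Avidity during panning can reward binding that both assays miss, and the weaker starter may improve further.

1. Label it provisional, because this practice rests on little evidence and fast growth remains possible.
2. Titrate its phage to a usable signal and compete with the confirmed peptide. Inhibition suggests a shared site, although failure cannot exclude another.
3. Substitute NNK at each non-cysteine position singly, pool, and pan twice to reveal possible contacts. From residue frequencies before (F0) and after (F1), score increases as (F1−F0)/(1−F0) and decreases as (F1−F0)/F0. Abandon the clone if omitting receptor changes neither recovery nor preferences.
4. Fix loop 1 and fully randomize each other loop separately to gain contacts. Remain on p8, where avidity preserves weak binders.
5. Move about ten improved clones to p3, keeping those above twice ELISA background. Randomize their promising secondary loops fully and loop 1 softly. If none qualifies, return to p8 or change parents.
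6. Measure several folded synthetic descendants by SPR, because ELISA ranks affinity poorly.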